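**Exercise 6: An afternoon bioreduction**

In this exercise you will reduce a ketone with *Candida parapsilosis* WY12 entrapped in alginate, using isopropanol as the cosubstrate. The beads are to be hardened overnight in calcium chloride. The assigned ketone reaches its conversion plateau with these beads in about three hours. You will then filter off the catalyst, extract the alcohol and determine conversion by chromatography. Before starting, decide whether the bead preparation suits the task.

The gelling metal matters when this yeast is given a sluggish piperazine ketone. In that case, a day with calcium beads ends some 10–30 percentage points short of what fresh zinc beads deliver. Your substrate, however, levels off within hours. On such an easy ketone, both kinds of bead arrive at almost the same conversion, so a zinc bath would create metal waste for practically no extra alcohol. Harden the beads in calcium chloride and carry out the reduction as written.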